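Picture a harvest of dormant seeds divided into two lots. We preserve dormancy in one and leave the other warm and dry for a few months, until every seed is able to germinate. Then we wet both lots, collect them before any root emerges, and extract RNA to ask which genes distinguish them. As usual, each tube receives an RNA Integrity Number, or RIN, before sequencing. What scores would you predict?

Predict equal scores, and you may overshoot the stored lot by two units. Seeds can germinate perfectly yet score 6 to 7 against the dormant lot's 8 to 9, even after taking up water. So subtract about two, and check with a pilot, because the evidence comes from limited material. Arrange for values near 6 to be accepted, and prepare all libraries by one tolerant method. Remember that the treatment shifts both dormancy and RIN. Filtering on RIN can therefore discard a whole group, and adjusting for it can discard real biology.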